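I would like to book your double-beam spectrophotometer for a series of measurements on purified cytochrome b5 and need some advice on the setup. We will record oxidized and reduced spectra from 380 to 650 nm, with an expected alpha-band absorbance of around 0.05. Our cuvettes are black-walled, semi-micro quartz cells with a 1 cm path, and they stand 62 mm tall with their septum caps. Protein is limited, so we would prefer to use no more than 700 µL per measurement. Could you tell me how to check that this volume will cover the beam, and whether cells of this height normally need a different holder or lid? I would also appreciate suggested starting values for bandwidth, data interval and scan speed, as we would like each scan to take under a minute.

700 µL is usually enough: in a 4 mm wide chamber it gives about 17 mm of liquid, which covers an 8.5 mm beam height but is marginal at 15 mm.

- To check, measure 700 µL of dye, then top up with the same solution. Unchanged absorbance means the beam is covered.
- Cells 62 mm tall normally fit a standard holder, but may need a raised, light-tight lid. Please try a capped cell before your session, allowing for any needles.
- Start with a 1 nm bandwidth, 0.5 nm interval and 400 nm/min, giving about 40 seconds per scan. Average several scans if the alpha band is noisy.

Record the baseline with matching black-walled cells in both beams, and keep dithionite minimal because it absorbs near 380 nm.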